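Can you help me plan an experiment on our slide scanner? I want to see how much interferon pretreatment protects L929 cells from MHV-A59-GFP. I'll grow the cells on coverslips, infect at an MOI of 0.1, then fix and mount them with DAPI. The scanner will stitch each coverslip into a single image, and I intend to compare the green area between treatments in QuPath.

Add a measurement based on the nuclei. With these cells and this virus, some syncytia appear as bunches of nuclei without GFP, and green area will omit them however much of the coverslip you scan. The evidence for this is only qualitative, so find out how much it matters on your slides.

Choose your endpoint on a live imager, following GFP and Annexin V every hour for 48 hours. Aim for the GFP peak, around 20–24 hours, before the steep rise in death.

In QuPath, use DAPI alone to outline unusually tight nuclear clusters exceeding 40 μm across. Inspect the outlines, and confirm that uninfected coverslips give few detections and that 10 μM remdesivir moves the count toward that baseline.

Next, compare GFP-negative clusters on infected and equally dense uninfected coverslips, preferably with viral antigen staining. If the numbers match, adjust the detector or rely on antigen. If dark clusters hardly appear, use GFP with nuclear counts. If there are many and they depend on infection, judge protection on syncytia, green area and cell number together.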